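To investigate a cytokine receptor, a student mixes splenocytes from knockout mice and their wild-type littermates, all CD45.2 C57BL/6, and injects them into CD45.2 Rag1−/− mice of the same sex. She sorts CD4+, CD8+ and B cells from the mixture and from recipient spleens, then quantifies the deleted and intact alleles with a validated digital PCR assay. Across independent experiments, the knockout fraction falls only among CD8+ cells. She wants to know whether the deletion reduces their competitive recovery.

**1. When can a CD8-selective deficit appear without any gene effect?**

It can appear when CD45.2 cells compete with cells from a CD45.1 congenic strain in CD45.2 Rag1−/− hosts. Limited evidence indicates that wild-type CD45.1 CD8+ cells can win two- to tenfold while CD4+ and B cells stay balanced. That design requires a matched group with two wild-type donors.

**2. Does that concern apply to her transfer?**

It does not. Her donors are CD45.2 littermates, distinguished by the targeted allele itself. There is no CD45.1 strain in the mixture, so there is no congenic advantage to subtract. She can compare output directly with input.

**3. How should she analyze and interpret the data?**

For each recipient and lineage, she divides the recovered knockout/wild-type ratio by the injected ratio and takes log2. She then estimates the mean and its confidence interval, allowing for variation between experiments. If the CD8+ interval falls below zero, she can conclude that the deletion reduces competitive recovery of those cells in the spleen.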